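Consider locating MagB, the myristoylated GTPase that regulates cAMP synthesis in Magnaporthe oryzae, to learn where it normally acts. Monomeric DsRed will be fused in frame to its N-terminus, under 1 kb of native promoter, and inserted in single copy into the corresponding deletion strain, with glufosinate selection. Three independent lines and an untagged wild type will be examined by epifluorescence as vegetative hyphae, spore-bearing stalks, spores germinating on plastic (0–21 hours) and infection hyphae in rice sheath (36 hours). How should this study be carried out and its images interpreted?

Your native promoter, single copy and deletion background make the tagged strain resemble wild type in expression, but the proteins differ at a critical position. MagB is a G-alpha subunit that is myristoylated on glycine 2 after the initiating methionine is removed. The transferase needs that glycine's free amino group. With DsRed in front, the glycine is internal and cannot be modified, and the neighbouring palmitoylation that depends on it should largely fail too. Essentially every fusion molecule will lack its normal membrane anchor.

You might also worry that the tag disables the enzyme itself. The GTPase domain will probably still fold and bind nucleotide, although signalling may suffer through poor membrane access and disturbed beta-gamma binding. Even rescue of the deletion would not validate the images, because a small fraction reaching its partners could restore development while most of the fluorescence sits elsewhere.

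Your comparisons would not cancel this error. The untagged wild type measures autofluorescence, and all three lines share the same defect. They would probably agree on a largely diffuse cytoplasmic signal at every stage, which you could wrongly take as MagB's normal location.

I would redesign the construct before imaging. Keep the native N-terminus and insert the fluorophore, with flexible linkers, into an exposed loop of the helical domain, such as the alphaB–alphaC loop, chosen by structural alignment. Avoid the C-terminus, which contacts receptors. Confirm full-length protein by immunoblot, membrane association by fractionation, and rescue of growth, sporulation, appressorium formation and infection. Then run your planned stages with matched settings and wild-type backgrounds, adding a glycine-2-to-alanine version of the internal fusion as an anchoring control. Expect plasma membrane signal, possibly with internal membrane compartments, and treat sites that disappear in that mutant as candidates for where MagB normally acts.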